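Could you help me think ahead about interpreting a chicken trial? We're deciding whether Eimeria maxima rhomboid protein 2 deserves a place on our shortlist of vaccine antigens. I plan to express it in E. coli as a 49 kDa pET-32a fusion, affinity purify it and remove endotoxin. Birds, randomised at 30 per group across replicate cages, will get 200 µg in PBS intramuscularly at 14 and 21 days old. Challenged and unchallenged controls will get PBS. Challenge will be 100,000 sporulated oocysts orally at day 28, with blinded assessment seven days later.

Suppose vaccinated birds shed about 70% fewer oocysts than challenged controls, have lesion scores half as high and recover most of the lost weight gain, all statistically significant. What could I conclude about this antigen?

I first ask what vaccinated birds receive that PBS controls don't, besides the rhomboid sequence. Thioredoxin and the other vector sequences make up roughly 18 kDa of the 49, or about 70 µg per dose, and PBS cannot cancel their effect. To change your decision, though, they would have to cause most of the protection. Antibodies to bacterial thioredoxin are plausible, but I would not expect an unadjuvanted tag injected into muscle to cut oocyst output by 70% after a heavy intestinal challenge a week later.

Residual bacterial contaminants are also unmatched. After affinity purification and endotoxin removal, however, any innate stimulation should be small and largely gone by challenge. It is unlikely to halve lesions and rescue growth.

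I would conclude that the recombinant protein gives substantial partial protection against this E. maxima challenge, most likely through immunity to its rhomboid portion, and that it deserves a place on your shortlist. The agreement between shedding, lesions and weight gain indicates useful protection against both parasite multiplication and disease. A tag-only group in follow-up work would formally confirm specificity, alongside tests of duration and protection against other strains.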